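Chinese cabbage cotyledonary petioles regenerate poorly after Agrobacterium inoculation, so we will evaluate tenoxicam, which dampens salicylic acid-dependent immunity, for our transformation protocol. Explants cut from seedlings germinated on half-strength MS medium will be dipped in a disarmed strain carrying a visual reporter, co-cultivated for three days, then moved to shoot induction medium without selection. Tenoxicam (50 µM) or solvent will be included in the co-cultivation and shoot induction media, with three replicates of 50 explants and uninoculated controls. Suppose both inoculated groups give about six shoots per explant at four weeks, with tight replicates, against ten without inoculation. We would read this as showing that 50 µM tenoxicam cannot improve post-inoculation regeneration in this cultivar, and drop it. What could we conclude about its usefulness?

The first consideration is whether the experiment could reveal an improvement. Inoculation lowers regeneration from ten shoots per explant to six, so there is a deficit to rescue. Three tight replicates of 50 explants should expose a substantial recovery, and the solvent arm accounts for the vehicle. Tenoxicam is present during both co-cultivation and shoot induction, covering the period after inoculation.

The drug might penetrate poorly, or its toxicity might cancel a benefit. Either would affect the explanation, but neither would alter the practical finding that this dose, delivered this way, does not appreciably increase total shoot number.

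The proposed reading, however, extends from this delivery to every delivery, so it matters which period has been left uncovered. That period is everything up to and including the dip. Explants come from untreated seedlings and meet Agrobacterium with normal immunity. A compound that must condition the tissue beforehand would give exactly the supposed result, however precisely the shoots were counted.

Whether tenoxicam is such a compound is not predictable from its target. Only direct testing supplies the answer, and so far it is a provisional one. Chinese cabbage petioles tend to regenerate about a third better after infection when their donor seedlings were raised on the drug, although later applications are ineffective. Defences being dampened before contact is a plausible but unproven reason.

The result would thus rule out an appreciable benefit only for treatment from inoculation onward, and would not justify discarding tenoxicam. Move the 50 µM dose into the germination medium, with a matched solvent group, and compare four-week regeneration using three replicates of 50 inoculated explants. Include uninoculated explants from both sets of seedlings, so that protection against infection can be distinguished from a general effect on growth.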